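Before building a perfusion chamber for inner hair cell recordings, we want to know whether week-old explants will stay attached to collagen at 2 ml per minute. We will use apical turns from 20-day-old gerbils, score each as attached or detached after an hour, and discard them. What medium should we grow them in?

A week of culture can deprive cells of an input that keeps them mature. In these hair cells, ordinary calcium levels suppress resting transducer current, so BK current is gone by about day 5 and the immature I_K1 returns, although recording remains possible for eight days. People studying those currents can lower calcium to 40 µM to retain more BK.

Your cells will probably regress too, but you are scoring whether a piece of tissue sticks, and the hair cells' potassium currents don't enter into that. Use ordinary DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin, at 100–150 µl per coverslip and 37 °C, and run your flow test on day 7.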